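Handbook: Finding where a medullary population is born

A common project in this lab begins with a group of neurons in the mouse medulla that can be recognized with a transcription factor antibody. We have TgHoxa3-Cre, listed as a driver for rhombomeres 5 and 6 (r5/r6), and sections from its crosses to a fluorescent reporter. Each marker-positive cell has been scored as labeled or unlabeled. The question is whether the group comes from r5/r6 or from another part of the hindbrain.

An unlabeled neuron excludes only the territory in which Cre actually recombined. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, so an entire r6 population can remain unlabeled. MafB-Cre covers both segments fully.

1. Cross MafB-Cre, TgHoxa3-Cre and Egr2-Cre separately to one reporter, and treat MafB-Cre as the main test. This choice of driver matters more than anything else here. A nuclear reporter makes overlap with the antibody easier to score.

2. Collect matched embryos when your neurons are specified, for example at E11.5. Egr2-Cre marks r3 and r5, so the caudal edge of its r5 stripe locates the r5/r6 border. Measure how far each other driver extends beyond it. Neither label beside the otic vesicle nor a well-labeled r5 control establishes that caudal r6 is covered.

3. For each animal and driver, divide reporter-positive, marker-positive cells by all marker-positive cells. This exposes partial labeling, which can mean mixed origin or mosaic recombination.

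4. Read the lines together, because their differences locate the source. Labeling by all three indicates r5. Labeling by both MafB-Cre and TgHoxa3-Cre without Egr2-Cre indicates rostral r6. Labeling by MafB-Cre alone suggests caudal r6. A MafB-Cre negative supports another origin once coverage is verified.

5. Check for late Cre expression in your cells, since some differentiated neurons and microglia express MafB. Where possible, use each driver to disrupt a gene the neurons require, and see whether their loss agrees with the labeling.

If you can use only TgHoxa3-Cre, a positive result is still informative. Record a negative as excluding r5 and rostral r6, with caudal r6 untested.

The evidence for these boundaries is limited, and caudal r6 assignments rest largely on differences between drivers. Edges may also shift with reporter and genetic background, so carry out step 2 in your own animals.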